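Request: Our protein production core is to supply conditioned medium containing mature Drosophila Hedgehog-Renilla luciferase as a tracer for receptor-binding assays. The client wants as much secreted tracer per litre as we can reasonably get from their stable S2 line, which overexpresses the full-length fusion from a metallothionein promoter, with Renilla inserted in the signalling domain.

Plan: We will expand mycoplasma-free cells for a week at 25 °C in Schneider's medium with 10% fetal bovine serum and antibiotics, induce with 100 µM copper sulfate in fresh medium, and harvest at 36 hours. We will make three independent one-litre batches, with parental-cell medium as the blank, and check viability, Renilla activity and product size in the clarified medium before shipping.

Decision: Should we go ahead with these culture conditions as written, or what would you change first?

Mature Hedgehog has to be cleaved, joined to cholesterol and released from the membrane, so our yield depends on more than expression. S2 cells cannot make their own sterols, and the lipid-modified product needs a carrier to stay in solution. Serum lipoproteins can act as that carrier, but does 10% serum also deliver enough cholesterol for processing? We know only that it supports growth. This line overexpresses a precursor that uses one sterol molecule each time it cleaves, and the cells cannot make more to meet the demand. There is a real risk that much of the fusion will stay uncleaved inside them, in which case more copper or a later harvest would leave the bottleneck in place. Our checks on clarified medium would miss this, because whatever did emerge would still be active and the right size.

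We should therefore change the sterol supply first, adding a water-dispersible cholesterol supplement to the complete medium during expansion and again at induction. We cannot predict the size of the gain, so before committing three litres we should compare a few doses with unsupplemented medium in small cultures, blotting the lysates for precursor and cleaved product. We then make the batches at the lowest dose that gives the most mature, secreted tracer from healthy cells.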